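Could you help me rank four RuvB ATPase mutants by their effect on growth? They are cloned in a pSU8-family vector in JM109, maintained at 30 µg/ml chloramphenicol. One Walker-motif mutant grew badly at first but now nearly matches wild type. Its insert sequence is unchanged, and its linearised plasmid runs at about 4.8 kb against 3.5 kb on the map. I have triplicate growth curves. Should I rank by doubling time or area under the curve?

Neither ranking is reliable yet. The extra 1.3 kb suggests that host IS10, reported in JM109, has inserted just ahead of cat. Ordinary chloramphenicol doses can select this in burdened cells, so the recovery may reflect better drug resistance.

1. Digest all constructs to release the insert, using enzymes without sites in IS10. Look for a normal insert and an oversized backbone.
2. Amplify and sequence the cat promoter region. IS10 with a flanking 9 bp duplication confirms the event.
3. Most importantly, retransform unaffected DNA and use about 10 µg/ml throughout, on plates and in liquid. Increase it only if plasmid-free JM109 grows.
4. Repeat the curves with minimally passaged clones at that common dose, and recheck every variant's backbone at harvest.

Low selection is no guarantee, and dose evidence is sparse. Test it with six daily 1:1000 passages at 10 and 40 µg/ml, comparing each day's miniprep with starting DNA and a stable control.

Then rank by doubling time, using only cultures whose plasmids remained unchanged.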